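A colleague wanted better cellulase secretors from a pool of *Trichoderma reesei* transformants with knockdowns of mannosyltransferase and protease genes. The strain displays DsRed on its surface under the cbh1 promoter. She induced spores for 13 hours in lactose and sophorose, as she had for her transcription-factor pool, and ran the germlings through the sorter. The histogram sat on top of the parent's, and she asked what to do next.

Most people would tighten the gate and collect the brightest germlings, but that risks picking noise. Glycosylation and degradation probably limit output only once secretion is heavy. She should grow pool and parent on glucose for 24 hours, induce on 2% microcrystalline cellulose for about 72 hours, and digest the mycelium into protoplasts, which fit the nozzle. Usable DsRed signal survives wall removal. Keeping them in 1 M sorbitol, she can sort the tail beyond the parent. The timing explanation is unproven, and regenerated clones still need endoglucanase assays against a marker-matched parent.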